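Can a precise measurement give the wrong answer simply by being late? Biologists block protein synthesis to see which genes can respond without it. Certain genes falter and then make up the lost ground, probably helped by stress signals and missing repressors. Check only afterwards, and even excellent replicates suggest that the block never mattered.

Repetition cannot recover evidence that time has already removed, and that holds well beyond genetics.

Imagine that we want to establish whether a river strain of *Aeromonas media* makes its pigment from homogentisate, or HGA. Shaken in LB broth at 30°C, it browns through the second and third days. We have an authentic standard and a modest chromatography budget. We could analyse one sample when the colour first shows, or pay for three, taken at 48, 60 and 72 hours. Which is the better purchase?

The larger set looks thorough, but it leaves the start of the process unwatched, and anything that comes and goes in that gap will be missed. HGA is the counterpart of the genes' brief stumble. It is probably oxidized quickly, leaving products that slowly link up into pigment. Three late samples could agree perfectly that there is none, and send us after the wrong pathway.

Buy the single sample, and take it as soon as browning is visible. The free precursor can be almost gone while the flask is still getting darker. Evidence comes chiefly from one strain, in which HGA crests at first colour and is scant half a day before or after, so follow the flask instead of the clock. Spin out the cells, add a tenth of a volume of glacial acetic acid, spin again and freeze until analysis.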